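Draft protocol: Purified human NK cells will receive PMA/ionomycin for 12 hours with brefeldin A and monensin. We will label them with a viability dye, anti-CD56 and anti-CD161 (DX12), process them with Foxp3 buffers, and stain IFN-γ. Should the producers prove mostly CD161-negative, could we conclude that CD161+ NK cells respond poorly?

Comments: The subsets are assigned after a severe stimulus. Stressed cells may stop displaying their identifying molecules, and then seem absent. Inner ear hair cells in culture, for example, can remain after high-dose cisplatin while their usual marker becomes almost undetectable.

In human CD8+ T cells, this stimulus removes much of the surface CD161. If NK cells behave similarly, responders would be filed as negative, and a capable subset dismissed as weak.

The T cells apparently internalize the protein, and DX12 finds at least some of it after permeabilization. Check whether that holds here:

1. Divide stimulated and unstimulated cells from a few donors between the drafted stain and a revised one.
2. For the revision, withhold DX12 until after fixation, permeabilization and Fc blocking. Add it with anti-IFN-γ for 30 minutes at 4°C.
3. For each method, divide the stimulated CD161+ frequency by the unstimulated frequency.
4. Adopt the revision if it moves this ratio toward one and the methods roughly agree on unstimulated cells.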